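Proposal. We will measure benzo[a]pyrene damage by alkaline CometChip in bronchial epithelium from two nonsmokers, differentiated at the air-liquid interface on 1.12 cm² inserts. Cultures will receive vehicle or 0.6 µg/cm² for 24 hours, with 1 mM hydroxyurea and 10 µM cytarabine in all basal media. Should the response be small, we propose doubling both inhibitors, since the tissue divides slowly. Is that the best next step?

Review. The fallback intensifies something that the controls also receive. If a reference condition already produces part of the effect, the experiment measures only the remainder. Fungal geneticists face this when a strain built for shutting off a gene is defective even with the gene on, so that shutting it off seems to matter little.

Here the already impaired strain is your inhibitor-treated vehicle group. Doubling would probably damage it further, and you might conclude that these donors hardly respond.

Please go the other way. Differentiated bronchial cultures tolerate less trapping than monolayers, for reasons not yet known, and your starting concentrations already raise background. Propose a twofold dilution series from 1 to 0.125 mM hydroxyurea, plus zero, diluting cytarabine in step. The likely choice is 0.25 mM with 2.5 µM, which detects benzo[a]pyrene from about 0.57 µg/cm², so your dose can stay. Require a clear response, no inhibitor cytotoxicity, and vehicle tail DNA no higher than 20–30%.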